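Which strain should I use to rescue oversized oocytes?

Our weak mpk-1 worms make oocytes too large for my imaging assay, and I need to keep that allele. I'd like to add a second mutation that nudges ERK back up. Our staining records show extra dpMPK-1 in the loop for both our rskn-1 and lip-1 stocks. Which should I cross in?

Most people would pick the brightest stock, but extra loop signal does not establish greater output. Expect rskn-1 loss to enlarge your oocytes further: it enhances weak mpk-1 and suppresses activated Ras. Ras is thought to shrink oocytes through precocious activation in early pachytene, so shortlist mutants with signal there. Keep one only if it reduces your mpk-1 oocytes and enhances activated let-60, checking at 20 and 25 °C. Labs disagree on whether lip-1 loss raises or lowers germline signaling, so score your stock's early pachytene and the double's oocytes before relying on it.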